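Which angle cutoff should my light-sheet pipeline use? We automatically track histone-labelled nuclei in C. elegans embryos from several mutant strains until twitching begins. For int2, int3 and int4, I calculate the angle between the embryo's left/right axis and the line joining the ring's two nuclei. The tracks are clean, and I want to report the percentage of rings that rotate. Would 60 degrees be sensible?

No cutoff makes that angle reliable. Nuclei can become dorsal and ventral while their cells stay left and right, so even perfect tracks can hide an almost fully penetrant defect.

Acquire gut and general membrane channels and extract transverse sections. Measure both cell boundaries relative to the ventral neurons and the hypodermis between the dorsal muscles. Require both to move the same way until one cell is centred dorsally and its partner ventrally. Keep your tracks for identifying the original right cell, since its ending up ventral reveals reversed rotation.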